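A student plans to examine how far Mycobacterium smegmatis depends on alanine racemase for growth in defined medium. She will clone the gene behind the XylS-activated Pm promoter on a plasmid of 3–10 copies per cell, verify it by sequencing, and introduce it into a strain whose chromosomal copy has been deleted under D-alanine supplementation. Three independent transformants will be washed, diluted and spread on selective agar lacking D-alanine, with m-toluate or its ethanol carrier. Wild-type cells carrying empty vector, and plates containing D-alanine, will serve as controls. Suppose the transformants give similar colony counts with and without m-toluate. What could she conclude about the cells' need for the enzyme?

Let's start with what the uninduced plate contains. We have withheld m-toluate, but have we removed the enzyme? Pm has some basal activity, and we have 3–10 copies per cell. Because the racemase is catalytic, a little expression could supply enough D-alanine for peptidoglycan. Colony counts are also forgiving, since a cell growing at half speed still scores as one colony. Leak could therefore easily erase the whole difference.

Could we instead be seeing carried-over D-alanine? After washing and dilution, it might support a few divisions, but hardly a visible colony. What about another route to D-alanine? Rare suppressors would give far fewer colonies than the induced plates, so a bypass would have to be present throughout the deletion strain. Our controls cannot test that, because wild type and supplemented cells should grow either way.

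So we can conclude only that these transformants don't need inducer. Most likely, basal expression complements the deletion, and the need for the enzyme remains untested. We should plate the deletion strain carrying empty vector with and without D-alanine. If it grows only with the supplement, the enzyme is required in this medium and the plasmid leaks. To measure how much is needed, we would use a single integrated copy or weaker translation signals and follow growth rates.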